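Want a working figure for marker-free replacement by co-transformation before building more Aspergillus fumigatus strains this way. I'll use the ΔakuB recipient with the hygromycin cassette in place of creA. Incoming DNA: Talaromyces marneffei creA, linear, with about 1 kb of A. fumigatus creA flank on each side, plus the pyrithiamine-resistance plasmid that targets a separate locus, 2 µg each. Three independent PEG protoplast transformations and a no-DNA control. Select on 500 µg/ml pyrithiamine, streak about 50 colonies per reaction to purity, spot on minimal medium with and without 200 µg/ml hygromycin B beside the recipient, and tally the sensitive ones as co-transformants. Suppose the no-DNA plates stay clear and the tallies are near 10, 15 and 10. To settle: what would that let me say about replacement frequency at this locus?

To be counted, a nucleus must receive both DNAs, gain pyrithiamine resistance, lose hygromycin resistance and survive purification. Replacements in nuclei lacking the plasmid are left behind, so the denominator is selected transformants. Clear no-DNA plates argue against background escape, and streaking resolves heterokaryons.

Sensitivity could also arise through cassette loss or silencing. To matter, however, this would have to affect several percent of colonies, far beyond what is expected of a stable integrated cassette. The ΔakuB background suppresses ectopic integration, and the 1 kb flanks make homologous replacement much the likeliest route. Any ectopic insertions would remain resistant.

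Picking could introduce bias, because creA deletion impairs growth and complemented colonies may appear sooner. Taking only the largest would inflate the figure, but sampling all sizes after sufficient incubation should keep this effect modest.

The tallies correspond to 20%, 30% and 20%, or 35 of 150 overall. They support a working replacement frequency of about 23% among purified pyrithiamine-resistant transformants, for this construct, locus and DNA ratio. Screening a dozen colonies should give roughly three replacements, with about a 95% chance of at least one. Strains kept for further work should have both junctions confirmed by PCR.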